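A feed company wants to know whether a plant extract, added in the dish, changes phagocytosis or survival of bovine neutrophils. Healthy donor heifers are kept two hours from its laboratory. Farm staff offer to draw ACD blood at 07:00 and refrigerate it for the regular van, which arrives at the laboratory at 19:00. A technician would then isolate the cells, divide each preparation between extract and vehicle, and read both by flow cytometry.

**Question 1. Both arms share the same blood, so what could go wrong?**

Both would start with cells that had aged for twelve hours. Neutrophils are short-lived, and cold does not stop their apoptosis in either ACD or EDTA. Around nine in ten are viable during the first three hours, but expect a third or more to be apoptotic when the van arrives. Most preparations would miss an 80% viability requirement. The vehicle control cannot show whether the extract acts on fresh cells as it does on dying ones.

**Question 2. What should the company arrange?**

It should book a dedicated courier so that isolation begins within three hours of the first donor being bled. The time available for bleeding is 180 minutes minus travel, packing, handover and a margin. Allowing 120, 10, 5 and 15 minutes leaves 30, so only a few donors fit each trip. Bleeding just before the regular van leaves is an alternative if it drives directly and the time since feeding stays constant. Otherwise, cells can be isolated at the farm. Staff should record each delay and keep it similar between runs, because measured phagocytosis can change even inside the window. Both arms need the same stated glucose concentration, especially if oxidative burst is added later.

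**Question 3. How should the technician establish that the starting cells are fit for use?**

She should label them with a granulocyte marker, annexin V and propidium iodide, and gate out only debris, since a tight scatter gate can hide dying cells. Viability is the number of neutrophils negative for both stains divided by all neutrophils. Propidium iodide alone would pass early apoptotic cells as alive.

Support for the three-hour figure is limited and comes from healthy heifers. She should therefore compare paired tubes processed at once and after the longest planned delay, counting individual passes as well as checking the mean. During screening, she should plot the results against delay.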